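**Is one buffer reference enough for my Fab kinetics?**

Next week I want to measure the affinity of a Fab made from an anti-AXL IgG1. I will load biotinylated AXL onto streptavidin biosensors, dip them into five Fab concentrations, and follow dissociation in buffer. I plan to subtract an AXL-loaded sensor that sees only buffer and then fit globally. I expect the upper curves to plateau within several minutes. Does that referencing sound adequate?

Yes, that is the right reference for your layout.

The case where it falls short involves an antibody held through its Fc on protein A or an Fc receptor. Some antibodies let go of those surfaces faster when antigen binds, so a buffer sensor underestimates the loss and a plateau can be misleading. Such assays call for a long antigen exposure with specificity controls.

Your AXL is anchored through biotin and streptavidin, and your Fab is in solution. There is no Fc contact for antigen binding to weaken, so you do not need that screen or a different attachment.

Load the sensors to similar, modest levels and establish a steady baseline in the buffer used for the Fab dilutions. Make the routine check that your top Fab concentration does not stick to a sensor without AXL, and allow enough dissociation time to see a measurable decay. Then subtract the AXL-loaded buffer trace, fit the series to a 1:1 model, and report KD as koff/kon. Go ahead as planned.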